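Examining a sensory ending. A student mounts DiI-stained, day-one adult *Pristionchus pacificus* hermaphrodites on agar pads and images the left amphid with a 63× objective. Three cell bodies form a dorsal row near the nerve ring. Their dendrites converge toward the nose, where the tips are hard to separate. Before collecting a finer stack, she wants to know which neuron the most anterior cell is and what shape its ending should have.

The cell is most likely ADF (AM9), which ends in two cilia on a bulbous base. Analogy with the ASK, ADL, ASI row of *C. elegans* would predict a single cilium. However, homologs need not share dye uptake, and the corresponding row in *P. pacificus* is probably ADF, ASK, ADL.

Identity must be established before shape is predicted. First, locate ADL by its distinctive axon, which travels outside the amphid commissure, enters the nerve ring laterally and branches both dorsally and ventrally. Next, confirm that this posterior cell is the only one of the three to accept DiO. Count two cells forward and check for *Ppa-odr-7* expression, distinguishing it from the more ventral AWC signal.

The fine stack should cover the channel and a broad, irregular periciliary compartment about 14 µm behind the nose tip, with the distance adjusted from trial images. Outline that compartment, then follow both cilia forward. Close bundling may make them appear as one.

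The ADF name remains provisional because it relies chiefly on this morphology, and other stages require fresh mapping.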